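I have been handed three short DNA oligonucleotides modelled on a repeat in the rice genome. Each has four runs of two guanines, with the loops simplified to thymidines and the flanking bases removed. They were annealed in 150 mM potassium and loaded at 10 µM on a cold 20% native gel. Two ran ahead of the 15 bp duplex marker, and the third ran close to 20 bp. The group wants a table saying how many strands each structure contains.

My first thought is to enter the third as a dimer, but that assumes folding always speeds a strand up. Loop topology alone can put a two-tetrad monomer behind its unfolded strand. Baskets run ahead of 10 bp and clockwise chairs just ahead of 15 bp, while anticlockwise chairs trail the unfolded strand, among the multimers. I need independent evidence.

I'll equilibrate the samples in the cold for about two weeks, then rerun them with lithium controls, remembering that these run slightly faster than unfolded DNA in potassium.

Next I'll record heating and cooling at 295 nm and 0.2°C per minute, near 10 µM. Hysteresis would point to multimers. Matching curves would support a monomer without proving it.

Then I need imino proton spectra. A two-tetrad monomer gives eight peaks, but so does a symmetric dimer, so the shifts matter. Several above 12.0 ppm suggest a monomer, whereas multimers resonate mostly below 11.7 ppm. After transfer into D2O, the monomer's signals should vanish immediately, while buried multimer tetrads keep some overnight.

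Concentration is where I could most easily fool myself. Since [dimer]/[monomer] = K × [free monomer], where K is the association constant, a dimer seen by NMR at 400 µM might be negligible on our gel. I'll dilute DNA and potassium tenfold, separately, and assign peaks that gain relative intensity to monomers. Lowering potassium often works better.

For the fold, a shallow circular dichroism trough at 265 nm suggests a chair, and a deep one with very fast migration suggests a basket. Confirmation needs two-dimensional NMR. I'll also check the loops: single nucleotides favour multimers, while a central two between outer threes suggests the slow chair, though that pattern rests on few examples.

My table will list concentrations and evidence. If I have only the band, I'll write "unassigned".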